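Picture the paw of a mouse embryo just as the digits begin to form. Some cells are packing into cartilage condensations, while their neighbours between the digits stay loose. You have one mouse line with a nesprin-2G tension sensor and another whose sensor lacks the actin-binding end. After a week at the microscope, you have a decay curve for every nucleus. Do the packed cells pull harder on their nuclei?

Those curves come from timing photons after each laser pulse. Tension separates the fluorophores, FRET falls, and the donor glows longer. But tissue adds its own brief glow, so averaging the fast and slow components drags your answer down. Get the fast lifetime from the entire field, hold it fixed for each nucleus, and keep the slow one.

Now, where should your headless line read? Usually it sits below the sensor. With nesprin-2G and NEMP1 in mouse embryos, though, it can sit above. We have that from just one laboratory, with no proven cause, so look at your own means before subtracting. Otherwise you might announce compression without evidence for it.

Give each reference a job. Donor-only marks zero FRET and should be longest. Headless should share the sensor's location and stay flat across digits and gaps. A Rho-kinase inhibitor should shorten the sensor's lifetime against vehicle, and stretch should alter its mean or spread. Once those hold, answer your question by comparing sensor with sensor, embryo by embryo.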